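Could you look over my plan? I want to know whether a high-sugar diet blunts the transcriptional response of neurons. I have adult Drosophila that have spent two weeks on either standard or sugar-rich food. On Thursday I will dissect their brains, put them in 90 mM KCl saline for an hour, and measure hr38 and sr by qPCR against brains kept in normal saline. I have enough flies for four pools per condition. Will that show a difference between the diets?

Extend the incubation to 90 minutes, saline controls included, and lyse immediately afterward. An hour suits optogenetic or thermogenetic firing, but dissected fly brains induce these genes more slowly in KCl. At 60 minutes, expect hr38 to rise only two- to threefold and sr less, with stress genes dominating the response. That leaves little more than one qPCR cycle in which to detect any blunting by diet. The timing evidence is thin and the peak may come later, so compare 60, 90 and 120 minutes if you have spare standard-diet flies.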